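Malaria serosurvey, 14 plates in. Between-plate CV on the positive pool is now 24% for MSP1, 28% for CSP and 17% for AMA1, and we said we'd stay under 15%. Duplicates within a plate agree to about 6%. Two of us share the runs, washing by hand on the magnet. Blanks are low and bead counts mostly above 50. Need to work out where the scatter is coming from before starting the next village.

My best bet is a difference in how the two of you wash or time the incubations. Tight duplicates point to something that shifts whole plates. Next come day-to-day preparation of the pool or conjugate, then ageing beads or a lot change. Weeks at 4°C can push bead signals up or down, depending on the antigen.

Plot the pool's log MFI by run date, marking operator and reagent lots. Separation by operator suggests technique, a slope suggests deteriorating beads or pool, and a step suggests a new lot. If the pool moves while other controls stay put, suspect its dilution or thawing. AMA1 may look better simply because it's near saturation.

Then each run a plate on the same day, sharing one pool dilution series, bead mix and diluted conjugate. Include a second series that you each prepare yourselves. Disagreement on the shared series implicates plate handling, while disagreement only on your own implicates dilution. If both agree, compare fresh and in-use reagents and check the reader's verification records.

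Standardise magnet time (60 to 90 seconds), wash volume, shaking and incubation times, use single-use pool aliquots, and pipette at least 5 µL when diluting. Replace and bridge any drifting beads, freezing the replacements in single-use aliquots at −80°C straight after coupling. Keep one aliquot per antigen refrigerated and compare after 24 hours to check they tolerate freezing. Confirm the fix over three or four runs before the next village.

The first 14 plates may be recoverable by normalising each antigen to a standard curve or the pool, provided samples shifted with it. Retest about 20 samples across those plates to check, and rerun plates that still disagree.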